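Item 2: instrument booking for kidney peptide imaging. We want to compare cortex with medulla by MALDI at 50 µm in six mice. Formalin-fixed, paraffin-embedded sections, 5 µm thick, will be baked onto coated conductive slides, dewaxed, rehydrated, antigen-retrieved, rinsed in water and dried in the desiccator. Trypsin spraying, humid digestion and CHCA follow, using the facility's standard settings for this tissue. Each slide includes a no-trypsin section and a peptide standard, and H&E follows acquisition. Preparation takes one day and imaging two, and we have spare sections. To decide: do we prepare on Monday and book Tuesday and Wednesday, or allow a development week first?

Cortex and medulla in a mouse kidney are separated on a scale of millimetres, so 50 µm pixels give plenty of sampling within each. Some peptide spreading during spraying and humid digestion is likely, but it would have to be gross to erase that contrast. H&E on the imaged sections will allow the regions to be drawn from anatomy.

If the standard and the no-trypsin section both looked right and the run still failed, my first suspect would be poor digestion in the tissue. A peptide standard shows that the instrument and matrix work, but says little about whether crosslinked protein has yielded peptides. Yet the sequence includes dewaxing and antigen retrieval, and the spraying and digestion settings are already the facility's standard for this tissue. Nothing stated suggests unusual fixation or a new method. Weak digestion would also be apparent early in acquisition, because digested sections would resemble the undigested ones.

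The other preparation hazards are similarly covered. Baking onto coated slides guards against sections lifting during retrieval, the water rinse removes buffer salts that would suppress ionisation, and desiccation gives the spray a dry surface. Cortex and medulla may differ in ion suppression, which limits how literally intensity can be read as abundance, but a development week would not remove that feature of the tissue.

For timing, a section of around 50 square millimetres gives 20,000 pixels, so six give about 120,000. Even at two pixels per second, that is roughly 17 hours, which fits the stated two days with room for control regions. Each mouse supplies both compartments, so the comparison is also paired against much of the variation between slides.

A development week would largely repeat an established preparation, while a failed first attempt would cost three days and some replaceable sections. With spares in hand, the real run is the more economical test. We should prepare on Monday and book the instrument for Tuesday and Wednesday.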